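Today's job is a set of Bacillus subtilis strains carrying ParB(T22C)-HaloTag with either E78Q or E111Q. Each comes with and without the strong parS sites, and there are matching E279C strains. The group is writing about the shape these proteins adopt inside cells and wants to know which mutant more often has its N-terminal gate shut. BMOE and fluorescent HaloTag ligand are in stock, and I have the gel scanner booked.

Is there any reason to distrust the usual gel here? It fails when dimer fraction is taken to mean chromosome loading, because wild-type ParB can be localized with an open gate and these mutants can close away from DNA. But I have been asked about the gate itself. A closed clamp belongs in my count wherever it is, and both mutants should give ample signal. Cross-linking is the right assay.

I will chill matched cultures, treat them with 0.5 mM BMOE for 15 minutes on ice, quench, label the HaloTag and run SDS-PAGE. For each lane I will divide all dimer bands by total ParB signal, counting internally cross-linked protein as monomer. Untreated samples will show the background, and E279C will confirm that the chemistry worked in each mutant.

Then I will compare E78Q with E111Q across independent cultures, keeping the two parS backgrounds separate. If removing parS changes little, that is a valid finding about closure. I can report the cross-linked fractions as relative gate closure without adding ChIP.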